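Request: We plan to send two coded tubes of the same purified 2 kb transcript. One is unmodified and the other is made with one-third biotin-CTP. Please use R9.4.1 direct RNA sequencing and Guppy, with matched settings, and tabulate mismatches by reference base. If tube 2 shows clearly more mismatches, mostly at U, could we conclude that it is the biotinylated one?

Reply: Your table will group errors by letter, although the signal comes from several letters together, and errors of that kind can land away from their source. Biotinylated C does raise mismatches chiefly at U, probably by disturbing nearby calls that are already unreliable. This misleads people who use the table to discover which base is modified. They need to normalize each position to controls and inspect the most affected sites.

You already know the base, however, and that exactly one tube carries the label. Whichever letter receives the extra errors, they stay in that tube's reads.

So yes, a clear excess would identify tube 2 as the biotinylated RNA, and its concentration at U would be entirely consistent with labelled cytidine. Send both tubes as planned, and we will return the standard pooled table.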